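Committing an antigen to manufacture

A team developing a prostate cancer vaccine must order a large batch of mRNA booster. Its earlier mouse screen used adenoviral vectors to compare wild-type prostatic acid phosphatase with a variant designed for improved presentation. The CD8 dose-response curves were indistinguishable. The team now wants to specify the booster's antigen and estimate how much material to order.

Such curves reflect both how many cells are transduced and how much antigen each makes. Dilution mainly reduces the first quantity. If the second remains ample, unequal designs can tie throughout a titration. This explanation is provisional and the evidence narrow, but ordering wild type on this basis risks manufacturing the poorer booster.

The order should wait for a small mRNA comparison. Begin with 1.5 µg in lipid nanoparticles as an intramuscular prime and boost, adjusted so that wild type responds above background and well below the adenoviral level. Use about 16(s/log10 F)² mice per group, where s is the standard deviation of log10 responses and F is the worthwhile fold gain. Estimate the response ratio against wild-type antigen, with its confidence interval. Because the variant concerns presentation, also compare the vectors in human dendritic cells, paired within about six donors.

Choose the variant if it wins reproducibly, folds correctly and is no worse in the intended regimen. Then set the quantity by titrating that antigen as the actual booster, since adenoviral curves cannot supply an mRNA dose.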